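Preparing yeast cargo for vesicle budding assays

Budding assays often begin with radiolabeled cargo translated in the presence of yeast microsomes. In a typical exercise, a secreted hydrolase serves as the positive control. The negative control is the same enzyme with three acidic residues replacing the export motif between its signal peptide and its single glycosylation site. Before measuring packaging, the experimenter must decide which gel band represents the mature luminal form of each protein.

Give each cargo its own glycan-free standard by converting the acceptor asparagine to glutamine, and load each pair in adjacent lanes. The wild-type band cannot serve as the marker for both. That protein may acquire a glycan even though its receptor can bind the neighboring motif co-translationally, while acidic residues can leave the same sequon unused after normal cleavage. The mature negative control would then run 2–3 kDa lower, and a lectin-based recovery step would miss it.

Include a glutamine construct that cannot be cleaved, use a long separation, and compare proteinase K-treated samples with untreated ones. Consider only protected species, since precursor on the membrane surface can resemble glycoprotein. Comigration of the acidic cargo with both cleavable standards, beneath wild type, indicates cleavage without glycosylation.

Experience with such mutants is inconsistent, and the outcome in yeast should not be presumed. Confirm it with Endo H, which leaves unglycosylated cargo unmoved. If the sugar is absent, verify that the motif-bearing glutamine construct is still packaged, then compare the two cleavable glutamine constructs.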